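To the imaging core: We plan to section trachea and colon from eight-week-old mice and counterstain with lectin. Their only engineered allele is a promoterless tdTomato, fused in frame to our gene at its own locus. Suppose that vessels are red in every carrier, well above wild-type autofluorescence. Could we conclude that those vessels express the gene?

Reply: Red vessels in these organs bring to mind a problem with markers that are installed ready to run and then held off by a block. If the block is imperfect, signal appears whatever the gene is doing. The stop-cassette reporter Ai65F, for unknown reasons, can label tracheal, bladder and gut vessels without its Flp driver, and so mimic vascular expression.

That error requires a reporter that can be driven independently of the gene. Yours has no promoter of its own and no stop cassette, and is made as part of the protein you are mapping.

So yes, provided that the protein stays in the cells that make it, you could read the result as vascular expression. Image carriers and wild types at the same settings, use the lectin to identify vessels, and score the sections as usual.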